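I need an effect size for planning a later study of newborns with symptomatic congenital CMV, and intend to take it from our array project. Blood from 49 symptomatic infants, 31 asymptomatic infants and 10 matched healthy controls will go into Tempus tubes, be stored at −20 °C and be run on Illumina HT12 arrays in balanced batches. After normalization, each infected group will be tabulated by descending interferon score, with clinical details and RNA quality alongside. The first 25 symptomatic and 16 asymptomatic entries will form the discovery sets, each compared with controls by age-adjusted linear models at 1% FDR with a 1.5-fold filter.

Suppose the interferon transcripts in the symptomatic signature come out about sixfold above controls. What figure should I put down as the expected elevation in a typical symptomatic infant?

Let's follow how an infant gets into the comparison. We sort the 49 symptomatic infants by descending interferon score and take the first 25, so our discovery set is the upper half for the very quantity we want to estimate. The controls undergo no such selection. Shared tubes, storage and balanced batches should largely cancel technical effects, but nothing cancels this selection, including age adjustment and FDR control.

How much could it matter? If log expression is roughly normal and these transcripts track the score closely, the upper half averages about 0.8 standard deviations above the whole group. Sixfold is 2.6 log2 units. With an illustrative between-infant standard deviation of 1 log2 unit, we subtract 0.8 and get about 3.5-fold. A standard deviation of 0.5 gives about 4.6-fold, and 1.5 gives about 2.6-fold. To keep the inflation under 10%, we would need a spread below about 0.2, which is implausibly tight for interferon responses in infected newborns. The selected half also understates the variance, so we would underpower the later study on both counts.

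We might also worry that transcripts passing the significance and fold filters have inflated estimates. That matters near the thresholds, but is probably secondary for strongly induced interferon genes.

So we shouldn't put down sixfold, which describes an infant at around the 75th to 80th percentile. We should calculate the age-adjusted mean log2 difference and its spread using all 49 symptomatic infants against the controls, ideally for a predefined interferon gene set. The remaining 24 alone would be biased low, and any discovery and validation split should be redrawn at random. If a placeholder is needed now, roughly three- to fourfold is reasonable, with threefold the safer planning value, but it rests on an assumed spread and should be replaced by the full-group estimate.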